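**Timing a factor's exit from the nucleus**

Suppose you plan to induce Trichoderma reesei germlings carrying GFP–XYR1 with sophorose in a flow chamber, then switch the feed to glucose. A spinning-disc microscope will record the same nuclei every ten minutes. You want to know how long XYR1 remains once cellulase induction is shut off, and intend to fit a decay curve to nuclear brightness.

That curve times the loss of GFP, which may outlast the factor. During sophorose induction, non-denaturing extracts of these germlings lose full-length fusion and gain GFP-sized fragments, although the nuclei are reported to be bright. What happens after glucose is added has to be checked in your own cells.

1. Run the same switch in cultures large enough to harvest. Image and snap-freeze cells just before the switch and at intervals afterwards.
2. Split an early and a late sample between your normal extraction and immediate lysis in hot SDS or TCA, because extraction could itself break the fusion.
3. Load 20 µg of protein per lane on one anti-GFP blot that resolves the fusion from 27 kDa GFP. Include untagged, stable-fusion and free-GFP controls.

If both denatured samples are mostly full length, fit the movies as planned, and drop any extraction that creates fragments. If fragments are prominent in those lanes, label the movies as GFP signal and time the whole-cell loss of XYR1 from the full-length band in denatured samples.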